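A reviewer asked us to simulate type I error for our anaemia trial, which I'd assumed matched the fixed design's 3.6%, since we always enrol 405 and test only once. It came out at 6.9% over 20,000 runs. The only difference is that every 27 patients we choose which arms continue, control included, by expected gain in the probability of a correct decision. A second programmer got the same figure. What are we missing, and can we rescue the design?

Dropping arms by expected gain can inflate type I error even with a fixed total and one test, and a larger first stage will probably rescue the design. Fixing the total at 405 doesn't fix each arm's size, and your final test ignores that those sizes depended on up to 14 looks at the outcomes. The likely mechanism, though it isn't established, is that your rule sends patients only where they might change the decision. An arm can be paused for looking convincingly good, then win on a lucky estimate that is never corrected. Pausing an unlucky control likewise flatters every treatment. Simulation noise is only about 0.2 percentage points, so it can't explain the gap.

To confirm this, first run the same code with adaptation off, which should return 3.6%. If it doesn't, look for a mismatch in the test or error definition that both programmers inherited. Then run it with control always continuing. The drop shows roughly how much comes from pausing control, and the remainder reflects treatment selection. Check also whether false positives cluster in runs where the winner or control was paused early, or with very small arms, where a normal approximation can add error.

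Keep the total at 405 and delay the first look 27 patients at a time until the error meets your target. Use 5% if that was your stated level, which may take a third or so of your patients. If that costs too much adaptation, or you want 3.6% for a matched comparison, guarantee control a fixed share of every batch and raise the final threshold. If the threshold enters your expected gain calculation, rerun the whole algorithm for each candidate value. Tune any early stopping only afterwards. Calibrate to the worst case across plausible outcome rates or variances, including scenarios where only some treatments work, and verify with 100,000 fresh runs. Then compare power with the fixed design at equal error, since some of your advantage may disappear.

If little remains, or the reviewer wants an analytical guarantee, use a standard multi-arm multi-stage design with a permanent control. If the trial has already run, keep the allocation rule as it was and recalibrate only the test, or use a re-randomisation test of the global null that replays the algorithm. Either way, report the 6.9% alongside the correction.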